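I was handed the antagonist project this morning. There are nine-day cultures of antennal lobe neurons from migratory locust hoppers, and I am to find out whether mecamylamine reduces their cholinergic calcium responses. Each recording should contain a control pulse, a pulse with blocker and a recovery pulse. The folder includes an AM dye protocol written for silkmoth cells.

My expected result is a smaller second peak, which is also what a disappearing indicator would give me. Cultured locust neurons rapidly pack several common AM dyes into compartments and expel them. With the silkmoth protocol I could report a block that never happened, and correcting drift would not save me.

So I will settle the dye first, starting with Cal-520 AM. The cells get 10 minutes in L15 with 10 mM HEPES at pH 7.3, then 90 minutes at 30 °C in that medium with 8 µM dye. The warnings about other indicators rest on one laboratory's qualitative observations, so the silkmoth dye can have a parallel pilot.

I need about 40 minutes of smooth, steady fluorescence. Dots would suggest sequestration, and dimming in fields kept dark would suggest loss. Some dishes will get 5 µM calcimycin immediately and others at the end. The ionophore skips the receptors, so a weak rise makes me suspect the dye. If the late rise is smaller, I will shorten the run or adjust loading, with injection as my last resort.

Then I can record, with perfusion always on and dim 475 nm light, using 500 ms frames every 2 seconds and 4 × 4 binning. Ten minutes of baseline will show any spontaneous events. Surface acetylcholinesterase would break down acetylcholine, so each pulse will be 10 µM carbachol for 1 minute, with 9 minutes of washout. Calcimycin goes on last every time. Dishes without blocker must give three similar peaks that return to baseline.

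I will subtract each frame's background, take F₀ from before treatment and calculate ΔF/F = (F − F₀)/F₀. Each response becomes 100 × (peak ΔF/F − prestimulus ΔF/F)/(calcimycin peak ΔF/F). Anything over roughly 110% gets examined for damage. Only then will I read a reduced middle peak as antagonism.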